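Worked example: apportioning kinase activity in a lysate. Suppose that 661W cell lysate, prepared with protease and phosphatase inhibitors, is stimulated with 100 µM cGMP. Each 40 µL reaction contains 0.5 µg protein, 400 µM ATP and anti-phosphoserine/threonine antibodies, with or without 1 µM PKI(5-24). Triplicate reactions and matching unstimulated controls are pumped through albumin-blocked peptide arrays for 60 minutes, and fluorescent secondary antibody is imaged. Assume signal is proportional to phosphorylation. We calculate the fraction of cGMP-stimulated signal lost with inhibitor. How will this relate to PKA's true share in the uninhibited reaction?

Let's start with what the subtraction needs: PKI must silence nearly all the PKA while leaving the other kinases alone. At 100 µM, cGMP fully activates PKG and can also cross-activate PKA, so we may well have both contributing.

Our first worry is that PKI could also block PKG, since the two kinases are related and like similar basic sequences. We would then credit PKG's signal to PKA. But PKI's tight binding depends on more than its arginines. Its N-terminal helix, including a key phenylalanine, fits a hydrophobic surface on PKA that PKG does not reproduce well. The inhibition constant is a few nanomolar for PKA and roughly tens of micromolar or more for PKG. To lose even a fifth of PKG activity at 1 µM, we would need a constant near 4 µM or lower. We should expect a loss of a few percent at most.

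Next, could we run short of inhibitor? We have 40 pmol in each reaction. Even if PKA were a generous 0.1% of our 0.5 µg of protein, that would be only about 0.01 pmol, a several-thousand-fold excess of PKI. The protease inhibitors and dilute lysate make it unlikely that we lose most of the peptide in an hour. We also sit hundreds of times above the inhibition constant, which leaves room for competition from the array peptides, and ATP helps PKI bind rather than competing with it.

So the fraction lost should closely match PKA's true share of the cGMP-stimulated signal. We take stimulated minus unstimulated signal with PKI, divide by the same difference without PKI, and subtract that from one. Using the matching control for each condition keeps basal PKA activity out of the answer. The result describes PKA's share on these peptides, in this lysate, at 100 µM cGMP.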